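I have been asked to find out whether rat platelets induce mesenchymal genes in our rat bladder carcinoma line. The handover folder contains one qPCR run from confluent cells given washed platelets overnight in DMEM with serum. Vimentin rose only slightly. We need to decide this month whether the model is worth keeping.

Before giving up on these cells, I need to consider the medium. DMEM has about 1.8 mM calcium, which may let platelets activate before they reach the monolayer. Extra platelets would meet the same conditions, and thrombin would bypass activation by the tumor cells. I will try partial chelation before either, and before removing serum.

The EGTA dose matters most. Roughly matching the calcium can strengthen induction, but going above 3 mM can almost erase it. I will cross 0, 1, 1.5, 2, 2.5 and 3.5 mM with buffer, platelets and 20 ng/mL TGF-β.

The washed platelets can wait at room temperature at 2–4 × 10⁸/mL in PBS with 0.2% disodium citrate and 1% BSA. Each confluent well of a 12-well plate gets 440 µL of fresh medium. EGTA goes in next, followed immediately by platelets to 2 × 10⁷/mL. Stock volume is target concentration times final volume divided by stock concentration, so 2 mM in 480 µL takes 9.6 µL of 100 mM stock.

I will rinse away the platelets and extract RNA at 18–20 hours, because five hours is too soon for vimentin. Protein wells get two volumes of fresh medium at 24 hours and are harvested on day three.

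My working dose will be the one with the greatest platelet induction and no change in baseline, TGF-β response or attachment. I can then check TGF-β dependence with a 30-minute pretreatment in 5 µM SB431542. I should also compare resting vimentin with that of a clearly epithelial line, since a high baseline limits fold change. E-cadherin need not fall.

The evidence for chelation is limited, and early activation is an inference, so my wells without EGTA must show whether it helps here. I will retitrate for any new medium and remember that EGTA could confound later aggregation or junction assays.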